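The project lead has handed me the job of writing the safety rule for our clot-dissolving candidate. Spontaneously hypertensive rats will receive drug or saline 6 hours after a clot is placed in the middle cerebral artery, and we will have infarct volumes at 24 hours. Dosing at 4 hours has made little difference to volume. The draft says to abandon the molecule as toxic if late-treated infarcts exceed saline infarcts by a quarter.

What would a harmless drug that simply opened the artery do under this rule? It might fail. Saline animals generally stay occluded, so the comparison mixes drug exposure with late reflow.

I cannot treat a blocked artery as the worst case. With a snare in this strain, the working expectation is permanent-sized infarcts after release at 2 to 4 hours, but about 50 percent more after release at 6. That would cross our threshold without any drug, and our neutral 4-hour experience offers no reassurance.

I need a companion snare experiment with permanent occlusion, 6-hour release plus vehicle, and 6-hour release plus candidate. I will verify reflow and measure everything 24 hours after occlusion. Released vehicle minus permanent estimates the harm of reopening. Candidate minus released vehicle estimates what the molecule adds, and the toxicity rule belongs on that difference.

Harm from reopening would still count against dosing so late. However, the evidence is sparse and inconsistent between laboratories, and clots may behave differently, so we must establish whether it happens here.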